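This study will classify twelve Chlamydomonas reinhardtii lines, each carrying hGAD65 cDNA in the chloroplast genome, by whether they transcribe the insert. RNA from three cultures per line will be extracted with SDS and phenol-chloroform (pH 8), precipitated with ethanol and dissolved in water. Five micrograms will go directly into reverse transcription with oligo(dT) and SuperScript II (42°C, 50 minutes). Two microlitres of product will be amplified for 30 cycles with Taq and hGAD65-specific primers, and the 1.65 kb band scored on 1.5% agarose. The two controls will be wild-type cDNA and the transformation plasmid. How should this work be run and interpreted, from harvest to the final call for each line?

A band shows transcription only if its template came from RNA. Phenol-chloroform at pH 8 leaves DNA in the aqueous phase, and ethanol precipitates it along with the RNA. Each cell has roughly 80 chloroplast genomes, and the intronless insert gives the same 1.65 kb product as its transcript. Thirty cycles can reveal some thousands of templates, whereas your untreated preparation could supply, roughly, millions. Neither control exposes this, because wild type lacks the insert and the plasmid only shows that the PCR works.

The priming is a second problem. Mature chloroplast mRNAs generally lack stable poly(A) tails, and polyadenylation there mainly marks RNA for degradation. Oligo(dT) may catch a few tailed molecules or prime at A-rich stretches, but it is an unreliable route to cDNA spanning 1.65 kb. Removing the DNA alone could therefore make transcribing lines look negative.

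As written, expect all twelve lines to give a band whether or not they transcribe the insert. Instead, harvest the cultures in mid-log phase at the same point in the light cycle, extract promptly, treat with RNase-free DNase, remove the enzyme and check RNA integrity. Prime with an hGAD65 antisense primer or random hexamers, and split every sample into reactions with and without reverse transcriptase. Keep your two controls, and add a water blank and an endogenous chloroplast transcript such as rbcL, also tested with and without the enzyme.

Call a line transcribing when its cultures give the 1.65 kb band with reverse transcriptase and none without, with wild type and water blank. A band without the enzyme means that the sample needs further DNase treatment before scoring. If rbcL works but hGAD65 is absent, confirm with a shorter amplicon and report no detectable transcript. If both fail, repeat the preparation.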